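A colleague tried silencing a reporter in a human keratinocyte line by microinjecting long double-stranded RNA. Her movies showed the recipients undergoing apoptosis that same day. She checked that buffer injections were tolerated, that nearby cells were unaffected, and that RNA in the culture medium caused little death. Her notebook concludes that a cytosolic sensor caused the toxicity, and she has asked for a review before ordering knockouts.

Most people would start by deleting PKR, RIG-I and MDA5, then credit whichever deletion helped. That could miss a partner. Unaffected neighbours only argue against leakage, and external RNA can signal without killing. In HeLa, endosomal TRIF signalling turns lethal once PKR blocks translation and the caspase 8 inhibitor cFLIP runs down. She should test the pathways together.

First, and most importantly, she should inject wild-type cells and PKR, TRIF, PKR/TRIF and MAVS knockouts, following individuals from 3 to 24 hours to catch partial protection. The HeLa pattern would be some rescue without TRIF, full rescue in the double knockout, and none without MAVS.

Second, she should inject after separate six-hour treatments with 20 µM chloroquine and 20 mM ammonium chloride. Protection points to endosomal acidification provided G3BP1 and TIAR staining still shows stress granules.

Third, she should express gyrase B–PKR in PKR knockouts, with a kinase-dead control, and apply 10 nM coumermycin, 5 µg/ml poly I:C in the medium, or both. External poly I:C alone should give nuclear IRF-3 without granules. Raising the coumermycin dose checks whether partial killing is a plateau. Synergy is suggested when fractional survival satisfies S(both) < S(coumermycin) × S(poly I:C), and it should disappear upon TRIF deletion.

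Fourth, she should blot both cFLIP isoforms and cleaved caspase 8. If cFLIP is the link, its knockdown or cycloheximide should sensitise cells to external RNA, and its overexpression should partly rescue combined stimulation.

Finally, she should delete TLR3, since TRIF loss and nonspecific drugs only imply that receptor. Keratinocytes may have different TLR3 and cFLIP levels, and how injected RNA would enter endosomes is unresolved. Short 5′-triphosphate duplexes are no substitute here, because they cause slower, partial death through RIG-I, IRF-3 and interferon.

For now, her notebook should say that cytoplasmic delivery induced apoptosis, with the sensing site undetermined.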